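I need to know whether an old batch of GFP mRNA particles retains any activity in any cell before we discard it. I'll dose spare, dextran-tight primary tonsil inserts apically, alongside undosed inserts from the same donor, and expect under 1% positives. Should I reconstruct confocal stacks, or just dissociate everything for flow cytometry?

Autofluorescence is the usual worry with rare events, but your matched undosed inserts will establish that background. More interesting is that flow pools a structure with whatever lies against it, inflating its apparent contents. That is how cellular RNA purifying beside virus shells gets mistaken for their cargo. Here, unpolarized cells atop the sealed sheet might provide most of your positives. A claim about polarized cells would therefore need side views, separate counts and checks for extrusion.

You, however, are asking about activity in any cell. A cell making GFP proves that, whether it sits in the sheet, always lay above it, or was pushed out. Use flow. Harvest everything, set the gate on the undosed cells, and call the batch active if positives clearly exceed background.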